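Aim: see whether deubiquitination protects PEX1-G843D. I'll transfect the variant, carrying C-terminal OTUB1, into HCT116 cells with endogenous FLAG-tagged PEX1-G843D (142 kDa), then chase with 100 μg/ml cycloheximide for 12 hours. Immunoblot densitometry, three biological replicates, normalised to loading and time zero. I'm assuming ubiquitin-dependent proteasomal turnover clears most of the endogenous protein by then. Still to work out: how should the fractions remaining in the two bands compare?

OTUB1 adds about 31 kDa, so your fusion should run near 173 kDa and separate from the 142 kDa endogenous protein on a low-percentage gel. You'll need anti-PEX1 to see both unless the construct also carries FLAG. OTUB1 prefers K48-linked chains, so on your assumption, tethering it should remove or suppress the signal that sends the variant to the proteasome.

One concern is that protection could spread to your internal comparator. PEX1 forms a hexamer with PEX6, so a fusion subunit could sit near an endogenous one and protect it too. To erase the contrast, though, most endogenous PEX1 would have to be in such mixed complexes. G843D assembles poorly with PEX6, excess fusion would compete for that partner, and untransfected cells contribute only unprotected endogenous protein. Some sparing is possible, but equal protection is unlikely.

The other concern is attribution. Overexpression or a bulky C-terminal addition could slow turnover, and OTUB1 also inhibits ubiquitin-conjugating E2 enzymes without cleaving anything. Serious saturation of degradation should spare the endogenous protein in transfected cells too, whereas E2 inhibition could be a real part of the fusion's protection. These possibilities affect how you name the mechanism, but leave the expected direction intact.

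Expect a clearly larger fraction of the upper fusion band to remain at 12 hours, while the endogenous band falls to well under half its starting value. The fusion may still decline somewhat, and its exact retention can't be predicted. Normalise each band to its own time zero, using total protein for loading. To attribute the difference specifically to deubiquitination, compare a similarly expressed catalytically dead C91S fusion: faster loss of that construct would implicate chain cleavage, while persistent stability would point to E2 inhibition or the fusion itself.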